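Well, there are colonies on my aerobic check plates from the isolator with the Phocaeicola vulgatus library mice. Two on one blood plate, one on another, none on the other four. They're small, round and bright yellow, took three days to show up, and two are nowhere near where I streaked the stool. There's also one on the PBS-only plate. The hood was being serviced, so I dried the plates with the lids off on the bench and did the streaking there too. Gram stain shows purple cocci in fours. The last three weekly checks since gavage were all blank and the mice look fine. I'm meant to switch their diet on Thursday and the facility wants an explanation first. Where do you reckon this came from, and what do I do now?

This almost certainly came from the bench. Slow, bright yellow colonies of Gram-positive cocci in fours are typical of Micrococcus luteus, which is common on skin and in room air. Growth off the streaks and on the PBS plate points to it settling while the lids were off, whereas colonised mice would usually give heavy growth along the streaks. It isn't your P. vulgatus, an anaerobic Gram-negative rod.

Today, collect fresh pellets from each cage, plus water and isolator swabs. Plate them in a working cabinet using fresh plates and PBS, with PBS-only and unopened controls. Leave another plate open on the bench for an hour, since matching colonies would support the explanation. Read at three days and keep them for a week. Gram stain a faecal smear too, as a same-day check for heavy contamination.

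Tell the facility: "We found a few Micrococcus-like colonies, including off the streaks and on a no-stool control, after plating on the open bench during hood servicing. Three previous checks were clear. We suspect contamination during plating and are repeating the cultures."

If the repeats are blank at three days, switch the diet as planned, or slip it a day or two if that reading falls after Thursday. Should growth follow the stool streaks with clean controls, hold off and get it identified by MALDI-TOF.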